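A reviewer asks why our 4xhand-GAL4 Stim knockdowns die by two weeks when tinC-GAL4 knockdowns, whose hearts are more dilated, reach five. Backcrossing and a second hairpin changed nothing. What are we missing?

My best bet is the wings. Unlike tinC, 4xhand also drives in the wing hearts, which pump hemolymph through the wings. That's probably why Stim knockdown with it blisters and tears wings, which may trap flies in food. Your backcross and second hairpin leave this untested.

Score wing damage and stuck flies. Then, on eclosion day, clip both wings near the hinge from every knockdown and control, even normal-looking ones. Run three cohorts of at least 30 per genotype, with winged groups alongside. The shrinkage in the lifespan deficit estimates the wing contribution.

If the deficit still exceeds tinC's, remember that Hand drivers also express in pericardial nephrocytes and can be active in gut visceral muscle and the lymph gland. Cross both drivers to G-TRACE to see current and past expression. Then knock down Stim with Dot-GAL4 for nephrocytes and a visceral muscle driver, checking its cardiac expression too. At ten days, a distended crop or poor clearance of blue food would implicate gut motility. Early death despite blocking GAL4 in cardiomyocytes with GAL80 would establish a noncardiac cause.

The other candidate is earlier or stronger cardiac knockdown with 4xhand. Test timing with tub-GAL80ts, shifting from 18°C to 29°C after eclosion, though this may spare the wings too. Flies tolerate remarkably poor heart function and diameter alone can miss a failing heart, so also compare fractional shortening and arrhythmia shortly before deaths begin.

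For the reviewer, I'd base the cardiac claims on tinC, show both expression patterns and the winged and clipped curves, and say that clipping doesn't exclude effects in other tissues.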